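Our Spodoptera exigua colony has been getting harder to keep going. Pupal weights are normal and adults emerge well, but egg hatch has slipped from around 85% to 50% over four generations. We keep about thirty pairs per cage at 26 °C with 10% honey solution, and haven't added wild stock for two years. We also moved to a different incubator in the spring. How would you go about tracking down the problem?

I'd suspect the incubator first, then inbreeding. Log temperature, humidity and light at cage level for several days, aiming for 26 °C, 60 to 70% humidity and 14 hours of light. Dry air kills eggs, hot spells reduce male fertility, and stray light disrupts mating.

Meanwhile, split egg masses between current conditions and a humid box. Better hatch in the box implicates drying. If unhatched eggs never develop dark heads, dissect twenty spent females for spermatophores. Few suggest mating failure, while plenty suggest infertility.

Next, rear a cohort in another chamber and cross reciprocally with quarantined outside stock. If only outcrossing helps, add new stock and maintain 100 or more pairs. Request those insects now, and check for microsporidia before mixing, restarting from clean stock if infected.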